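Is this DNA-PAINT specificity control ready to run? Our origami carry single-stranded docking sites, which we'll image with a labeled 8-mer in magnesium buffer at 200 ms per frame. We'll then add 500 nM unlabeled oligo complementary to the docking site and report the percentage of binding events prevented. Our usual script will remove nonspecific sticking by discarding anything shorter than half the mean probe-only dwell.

Best answer. Your filter is calibrated without a rival for the site and then applied with one present. That works if the rival merely takes vacancies. If it also ends visits early, real events slip under the cutoff and get counted as never having happened.

Here the unlabeled oligo could push true docking events into the bin you call sticking. You would overstate the percentage prevented, and might also decide that the oligo increases nonspecific binding.

In short DNA gaps, 100–600 nM complementary competitor can markedly reduce dwell as well as total binding, with no designed toehold. Invasion at frayed ends is one unproven explanation. The evidence is clearest in crowded, high-magnesium buffer, and labs get mixed results, so for your ungapped sites this is a suspicion to test.

Before the main run, titrate the matched oligo at 0, 100, 300 and 500 nM, and do the same with a single-mismatch version. Turn off the duration filter and identify real events by their position on the origami. Measure dwell, frequency and localizations per site, repeating at a shorter exposure. If dwell stays flat, keep your script. If it falls, correct each condition for missed events using its own dwell distribution, and report frequency and duration separately.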